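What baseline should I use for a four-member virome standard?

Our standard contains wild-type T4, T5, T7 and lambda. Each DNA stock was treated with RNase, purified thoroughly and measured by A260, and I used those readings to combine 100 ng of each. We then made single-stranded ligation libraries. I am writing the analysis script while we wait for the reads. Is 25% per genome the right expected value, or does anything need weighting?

Yes, use 25% each, with no weighting.

Seeing wild-type T4 in a standard, I would always ask how the stocks were quantified. Its cytosines are hydroxymethylated and glucosylated, which seems to make Qubit report only about a third of the DNA present. People who balance by Qubit therefore pipette too much. Ligation of single strands carries that surplus into the library, and a small T4 component comes back at roughly two to three and a half times its nominal share. It is multiple displacement amplification that nearly erases this DNA.

You balanced clean stocks by A260, so no dye reading determined your volumes. Applying a threefold correction would introduce an error.

Have the script divide each phage's mapped reads by the total for all four and compare the result with 0.25. Equal masses predict equal read shares, so genome length matters only if you want copy numbers. T4 may land somewhat below its quarter, since a modest library penalty may remain and absorbance is an imperfect reference. Report any such shortfall against the unchanged baseline.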